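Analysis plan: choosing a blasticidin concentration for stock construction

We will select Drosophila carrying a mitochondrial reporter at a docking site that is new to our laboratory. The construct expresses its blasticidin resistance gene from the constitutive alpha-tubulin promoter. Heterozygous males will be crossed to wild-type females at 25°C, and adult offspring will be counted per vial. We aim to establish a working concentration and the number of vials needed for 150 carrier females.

Resistance driven by Hsp70 can depend on developmental heat shock, because basal expression may be inadequate for a given marker or insertion site. Our cassette uses the alpha-tubulin promoter, which needs no heat induction. We will therefore conduct a standard titration at 25°C throughout.

1. We will dry 8 mL of food per vial overnight and make about 20 holes to three-quarters depth. Each vial will receive 160 µL of water or aqueous blasticidin at 50 times its final concentration, followed by 48 hours of soaking.

2. At every concentration, including vehicle, we will set up four vials of the intended cross and four of non-carriers from the same background. Each will receive three mating pairs on day 0.

3. Parents will be removed on day 7. Offspring will be collected and counted as they emerge through day 21, so that slow developers are included.

4. For each cross and concentration, relative survival will be the mean adult count on drug divided by the mean on vehicle. Individual vial counts will also be reported.

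5. We will select the lowest concentration that yields no adults in the non-carrier vials and does not appreciably reduce carrier survival. Because half the offspring inherit the construct, the target relative survival is about 50%.

6. Survivors at that concentration will be genotyped by PCR, and all should be carriers. Any non-carrier will prompt testing of a higher dose. Survival well below 50% will prompt testing of intermediate lower doses. If no concentration separates the genotypes, we will examine the insertion and its expression.

7. Carrier survival will be estimated as twice the relative survival, capped at one. Expected carrier females per vial will equal vehicle yield × 1/4 × carrier survival.

8. We will divide 150 by this expectation, round upward, and add spare vials for missed virgins and infertile crosses.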